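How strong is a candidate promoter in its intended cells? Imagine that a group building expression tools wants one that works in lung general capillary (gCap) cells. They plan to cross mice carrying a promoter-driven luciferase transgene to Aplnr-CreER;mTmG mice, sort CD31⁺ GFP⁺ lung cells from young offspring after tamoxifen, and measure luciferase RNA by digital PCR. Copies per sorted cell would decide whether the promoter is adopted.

A pooled measurement adds up the transcripts from every cell collected. In mouse lung, Aplnr-CreER labels mostly gCap cells, but also subsets of arterial and venous endothelium, and all of these are CD31⁺ GFP⁺.

Let f be the arterial and venous fraction of the sort, v their mean copies per cell, and g the mean in gCap cells. The measured value is

B = (1 − f)g + fv.

The group wants g. Reading B as g is accurate only when f(v − g) is small compared with g.

In sections of young lung, about 4% of labeled cells lie in veins and arteries. The fraction in a sort need not match, but take f = 0.04 for illustration. A reading of 10 copies per cell then fits a promoter giving 10 copies everywhere. It equally fits one giving 250 copies in the minority and none in gCap cells. Those promoters call for opposite decisions.

Capillary markers cannot separate the cases. Labeled venous cells express Gpihbp1 and Npr3 too, so both terms contribute to those readings. The missing information must come from elsewhere, which gives the procedure.

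1. Name what B measures. Report it as expression in gCap-enriched Aplnr-lineage endothelium.

2. Observe g and v separately, which is the most informative step. Probe luciferase RNA in age- and treatment-matched reporter sections. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining, and compare their labeled cells with labeled capillary cells.

3. Try to reduce f. The first candidates are CD157⁻ and Kit-high gates. Validate purity using arterial markers and the venous combination of Bst1, Slc6a2 and Amigo2. Measure yield too, since Kit-high gating may discard activated gCap cells.

4. Should gating prove inadequate, use the costlier single-cell route. Deplete CD45⁺ cells, sequence, cluster and map the lineage reporter transcript, which separates labeled gCap cells from labeled arterial and venous cells.

A promoter that works in gCap cells will give luciferase RNA in GFP⁺ cells across the alveolar capillaries. Adopt it on that result.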